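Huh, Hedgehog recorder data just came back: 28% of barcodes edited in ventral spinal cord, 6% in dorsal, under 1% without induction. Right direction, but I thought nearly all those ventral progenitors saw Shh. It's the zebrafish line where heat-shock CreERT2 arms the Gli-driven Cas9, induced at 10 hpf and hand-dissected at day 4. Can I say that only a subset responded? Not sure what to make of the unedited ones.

Not yet. You can say that recording is enriched ventrally, but 28% is compatible with nearly every ventral progenitor having seen Shh. An unedited barcode only means that nothing was recorded.

The likeliest reason is incomplete arming, since one shock supplies CreERT2 only briefly and usually recombines a minority of cells. Next, armed cells may not make enough Cas9 to edit, particularly if their response was weak or brief. Timing contributes too, because Shh signaling is already under way at 10 hpf and arming takes hours. Finally, hand-dissected pieces include intermediate cord and neighboring tissue, which dilute the signal.

I'd first measure stop-cassette excision by qPCR or ddPCR in leftover ventral DNA. If only about a third is recombined, most armed cells may have recorded. Then find the recorder's ceiling by activating the pathway broadly with shha or dominant-negative PKA mRNA, using the same induction. If editing still plateaus near 30%, the recorder is limiting. Include a group kept in cyclopamine throughout to test whether the dorsal 6% is Hedgehog dependent or leak after arming.

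If arming is poor, add 4-OHT before the shock and induce nearer 6 hpf. Then try many short pulses, since a few spaced shocks may add little. From 24 hpf, thermocycle embryos singly in 100 µl of 10 µM 4-OHT for 16 rounds of 25 minutes at 37°C and 45 at 28.5°C, lid heat off, refreshing the drug after round four. Check editing and survival against single-shock siblings, as cells armed this late will miss early Shh. For a cleaner population, sort olig2 reporter cells. To claim that some cells really didn't respond, you'd want independent evidence, such as ptch2 in situs across the recording window.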